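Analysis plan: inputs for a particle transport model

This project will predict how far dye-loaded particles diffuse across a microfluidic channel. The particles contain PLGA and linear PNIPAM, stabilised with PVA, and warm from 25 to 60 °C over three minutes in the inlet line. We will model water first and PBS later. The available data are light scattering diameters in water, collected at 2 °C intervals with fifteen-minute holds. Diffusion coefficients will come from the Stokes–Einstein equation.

The existing series will supply only the transition temperature. Gradual warming can suppress most of these particles' shrinkage, and longer holds in water do not restore it, so diffusion could be underestimated as much as about twofold.

We will obtain the hot diameter d by heating directly from 25 to 60 °C at the inlet's rate, about 12 °C/min, and reading after 30 seconds. We will then calculate D = kT/(3πηd), using the viscosity η at 60 °C.

Because aggregation in PBS can last hours, those samples will be read promptly. Every input will list its achieved heating rate, medium and time since heating.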